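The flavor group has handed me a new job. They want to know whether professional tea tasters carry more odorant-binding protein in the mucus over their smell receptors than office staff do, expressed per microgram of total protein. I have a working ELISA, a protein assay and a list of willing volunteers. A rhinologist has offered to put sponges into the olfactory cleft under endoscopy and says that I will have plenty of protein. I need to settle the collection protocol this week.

Plenty of protein helps me only if it comes from the right lining. Olfactory mucosa lies in patches deep in a narrow slot, so even a well-placed sponge probably soaks up mostly respiratory mucus. Saline pooled there with the head down should do better. For the Bowman's gland marker LCN15, I can expect about ten times more per unit protein.

My default will therefore be lavage. Each volunteer kneels with their forehead on the floor, receives 1 mL of 37°C saline in one nostril, waits one minute and stands while I catch the drainage. I will freeze it immediately in liquid nitrogen and keep it at −80°C. Dividing target by total protein cancels the dilution.

However, the evidence is thin and concerns only LCN15, so I should first pilot lavage and cleft sponges in opposite nostrils. I will also collect respiratory mucus with a ten-minute nostril sponge. For both LCN15 and my target, I will divide each sample's normalized value by the respiratory value. That enrichment will decide the method, whichever yields more protein. I must also match the groups for age.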